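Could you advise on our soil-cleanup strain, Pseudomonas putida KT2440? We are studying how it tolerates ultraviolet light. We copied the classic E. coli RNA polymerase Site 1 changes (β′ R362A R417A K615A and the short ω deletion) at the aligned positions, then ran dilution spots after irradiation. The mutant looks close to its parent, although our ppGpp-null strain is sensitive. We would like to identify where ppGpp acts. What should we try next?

Keep Site 1 on your list. In E. coli, the allele you copied spares most of the guanine pocket and gives a misleadingly mild phenotype. Removing base recognition with β′ K615A I619A D622A Q623A, without touching ω, gives nearly ppGpp-null sensitivity. Whether that carries over to your organism is a hypothesis, which I would test this way.

First, model your polymerase on the ppGpp-bound E. coli elongation complex and sort the contacts into base, sugar and phosphate groups. If those four residues are conserved, change their equivalents to alanine.

Next, and most importantly, purify elongation complexes from the parent and both mutants. Mix increasing concentrations with 0.1 µM radiolabeled ppGpp and measure the bound fraction on nitrocellulose, watching for precipitation. You need detectable parental binding before a blank mutant signal means anything.

Finally, repeat the ultraviolet series with the new allele in both the parental and ppGpp-null backgrounds. It should not sensitize the null further. If binding disappears and the single mutant still survives well, you have good grounds to look elsewhere.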